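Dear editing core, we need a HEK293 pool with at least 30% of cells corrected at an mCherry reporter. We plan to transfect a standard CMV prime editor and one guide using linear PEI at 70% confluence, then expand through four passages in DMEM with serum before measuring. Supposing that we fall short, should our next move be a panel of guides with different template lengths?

Dear colleagues, your only measurement comes after several rounds of growth, and growth filters a stressed population for whatever lets cells escape the stress. For example, isolating slow-growing mycobacteria without their essential ESX-5 secretion system selects cells with leaky envelopes, because those can live without it.

Your passages would probably favour cells that took up little PEI and DNA, and were therefore neither harmed nor edited. You could discard a good guide on that evidence.

Expect the corrected percentage to decline beyond about 72 hours, even if correction has no effect on growth. Measure then and at three-day intervals. To exclude a cost of the edit, let sorted positives and negatives recover, combine them equally, and monitor for twelve days. Next, compare low-toxicity reagents by final yield, expecting a smaller loss rather than none.

If that isn't enough, put editor and guide on piggyBac, link puromycin resistance through P2A, and select continuously. Swap your CMV promoter for CAG, because integrated CMV editors can perform poorly, possibly through silencing. If editing is still low after a week, test editor expression, and only then consider the guide panel.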